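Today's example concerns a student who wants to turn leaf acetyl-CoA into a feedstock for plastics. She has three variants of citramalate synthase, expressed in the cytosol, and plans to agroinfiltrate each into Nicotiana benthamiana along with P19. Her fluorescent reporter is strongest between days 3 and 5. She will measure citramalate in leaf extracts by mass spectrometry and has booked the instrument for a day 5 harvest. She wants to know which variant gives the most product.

Harvest on day 5, after a single infiltration, just as she planned. What justifies that decision is the identity of her product.

You may remember that an early harvest can fail in this very plant. When a cytosolic pathway makes the polymer poly-3-hydroxybutyrate, or PHB, accumulation is so slow that there may be nothing to detect while the reporter is brightest. For that job, we re-infiltrate on day 5 and collect on day 13. But she is making citramalate, a soluble molecule formed in one enzymatic step, and it is measurable by day 5. Sharing a host, a compartment and a precursor with PHB does not give it the same timetable.

So here is what she does. First, she grows a uniform batch of plants for four to five weeks. Second, she adjusts each synthase strain and the P19 strain to the same OD600, say 0.5, and mixes them equally. Third, she infiltrates mature leaves and marks the areas, allowing about ten biological replicates for each variant. She includes controls without the synthase, which reveal whatever background the leaf contributes, and balances leaf positions across treatments.

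Fourth, on day 5, she records the condition of the tissue, cuts out the marked areas, weighs them and freezes them at once. Fifth, she grinds them and extracts the polar metabolites with an internal standard present. She keeps that extract, since her product is dissolved in it. Sixth, she calibrates against authentic citramalate and expresses each result per gram of leaf.

Finally, she checks that her reference variant lies above both the controls and the quantification limit, and then compares the variants, taking the scatter among plants into account. The winner is the construct that yields most in the leaf, which may reflect enzyme abundance as well as catalysis. Her instrument booking can stand.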